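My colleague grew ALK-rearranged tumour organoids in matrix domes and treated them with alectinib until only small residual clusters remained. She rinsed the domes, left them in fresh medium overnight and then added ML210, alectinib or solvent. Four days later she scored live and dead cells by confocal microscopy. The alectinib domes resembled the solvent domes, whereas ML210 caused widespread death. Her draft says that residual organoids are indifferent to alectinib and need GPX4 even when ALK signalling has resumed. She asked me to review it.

Nothing here shows that ALK signalling resumed. Alectinib-treated cells can still have suppressed ALK after a night in fresh medium. The solvent and alectinib domes might look alike because both were inhibited, and ML210 might have acted on top of that inhibition. Drug retention is a plausible but unproven cause, and the evidence is too narrow to predict recovery in organoids.

The essential addition is a direct measurement of the target. She should put sister domes through the identical rinse and harvest them at 0, 1, 3, 7 and 15 days, also covering dosing and imaging. Each blot needs never-treated organoids and continuously treated ones. Taking r as phosphorylated over total ALK, the recovered fraction is (r_rinsed − r_continuous)/(r_never-treated − r_continuous). Staining for phospho-ERK or phospho-AKT would not settle it, as bypass through EGFR/HER3 can revive both.

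She should then repeat the imaging with four groups: never treated, continuously treated, just rinsed and newly recovered. An arbitrary long rest could lose the tolerant state. A pilot in never-treated organoids should set the duration, with a longer exposure or an IC30 if the response is shallow. Each group needs live-cell counts at dosing, so that net growth or loss appears beside the solvent-normalised values. Converting to growth-rate metrics cannot repair an inhibited control. Caspase signal per viable cell would give separate support for tolerance.

The newly recovered group should receive ML210 both alone and with alectinib, alongside a fresh tolerance test. Death with ML210 alone, while ALK is demonstrably active, would support her GPX4 claim. Losing tolerance and sensitivity together would decide nothing.

For now, the draft can say that the clusters were ML210-sensitive in inhibitor-free medium one day after rinsing, when ALK may still have been suppressed.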